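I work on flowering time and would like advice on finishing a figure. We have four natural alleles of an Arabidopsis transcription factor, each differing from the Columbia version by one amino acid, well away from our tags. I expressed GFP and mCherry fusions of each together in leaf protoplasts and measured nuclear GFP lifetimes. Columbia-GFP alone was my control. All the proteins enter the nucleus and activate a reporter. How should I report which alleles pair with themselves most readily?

First, prepare GFP-only protoplasts for every allele, and image them beside fresh paired samples in each session. Even a faraway amino acid change can be accompanied by a baseline lifetime shift big enough to cancel or mimic FRET. Nuclear entry and reporter activity cannot rule that out. The evidence for such shifts is limited, and these samples will tell you whether your protein has one.

Compare the five GFP-only lifetimes in nuclei under unchanged settings. If an allele stands outside replicate variation, check its plasmid and emission spectrum. Should the emission differ, revisit crosstalk, detection corrections and the Förster radius.

Then report E = 1 − τDA/τD, where τDA is an allele's amplitude-weighted lifetime with mCherry and τD is that same allele's value without it. With Columbia as the universal denominator, a naturally short-lived donor would look like a strong binder, and a long-lived one like a weak binder.

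Show the baselines in your figure, plot E across measured acceptor levels beside a non-interacting nuclear control, and back up the differences by co-immunoprecipitation.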